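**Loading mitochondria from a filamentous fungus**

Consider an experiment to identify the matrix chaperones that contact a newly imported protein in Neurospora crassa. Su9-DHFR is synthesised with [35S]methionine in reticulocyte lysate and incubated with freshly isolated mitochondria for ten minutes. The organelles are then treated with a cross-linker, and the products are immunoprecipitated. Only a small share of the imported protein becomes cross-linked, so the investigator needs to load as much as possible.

The important feature is the pairing of a strong presequence with reticulocyte lysate. Such a precursor probably leaves the translation accompanied by factors that keep it soluble and help it reach mitochondrial receptors. Ammonium sulfate precipitation followed by 8 M urea seems attractive because it unfolds DHFR, yet it can lower Su9-DHFR import, presumably by removing those factors. The default is therefore to deliver the precursor in its lysate.

1. Keep the finished translation undiluted, without precipitating or denaturing it.
2. Use mitochondria whose surface receptors, including Tom70, are intact. Warm about 50 µg per sample for ten minutes in import buffer with 2 mM ATP and 2 mM NADH. The yeast procedure uses 30°C, which may be adjusted to suit the preparation.
3. Add the lysate last and mix immediately. Starting from 1% by volume, titrate lysate and mitochondria until the imported signal stops rising.
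4. Stop import by tenfold dilution into cold isotonic buffer, such as 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, or the laboratory's usual sucrose buffer for Neurospora.
5. To measure loading, digest a portion with proteinase K at 100 µg/ml for 30 minutes on ice. Subtract a control without membrane potential, because folded DHFR can withstand digestion.
6. Divide the protected mature signal by the input signal, then multiply by the ratio of methionines in the precursor to those in the mature protein to obtain the efficiency.

If loading is poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.

The supporting evidence comes from yeast mitochondria and pulses of at least five minutes, and the mechanism is better established for Oxa1 than for Su9. With Neurospora, first compare untreated and denatured portions of one translation under the intended conditions. Adopt urea only if it gives more protected protein in absolute terms.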